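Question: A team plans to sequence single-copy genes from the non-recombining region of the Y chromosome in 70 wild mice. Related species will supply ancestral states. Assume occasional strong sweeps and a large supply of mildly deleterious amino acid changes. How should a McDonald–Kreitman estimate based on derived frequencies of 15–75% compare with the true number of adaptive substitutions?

Model answer: The method purifies its reference sample before measuring it. Purification distorts composition whenever one constituent leaves more readily than others. Rinsing salt from soil minerals, for example, also carries away carbon, so the minerals seem carbon-poor.

Here the rinse is the 75% ceiling. Sweeps pull linked deleterious changes to high frequency and fix them, and the middle frequencies miss this weakening of constraint. Too few substitutions are then attributed to non-adaptive causes, so the estimate should be too high. Each 0.05 shortfall in the non-synonymous/synonymous ratio adds 0.05 times synonymous divergence. That direction is established in constant-size simulations, but needs checking in wild mice.

The team should calculate R = non-synonymous count/(synonymous count + 1) for variants below 15% and at 15–75%, bootstrapping whole haplotypes. A clearly larger R among rare variants, together with sweeps, supports hitchhiking. They should then use every unfixed variant at or above 15%, which should reduce the bias. If clonal interference dominates, the ceiling should stay, because beneficial variants linger above it. If background selection dominates, both windows may badly underestimate. They should report both, and justify their choice by the regime.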